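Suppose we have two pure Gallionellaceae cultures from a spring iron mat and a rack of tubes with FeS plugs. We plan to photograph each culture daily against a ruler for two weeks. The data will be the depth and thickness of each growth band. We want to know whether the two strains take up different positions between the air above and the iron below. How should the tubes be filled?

Oxygen diffuses down, Fe(II) diffuses up, and cells grow where the supplies overlap. Depth therefore records position only if a gel prevents mixing.

Enrichment from a Gallionellaceae-rich mat has different requirements. There, semisolid overlays leave the family below a tenth of bacteria, while liquid over an FeS-free shelf beside the plug yields a large majority at high dilution.

Here the measurement is band position, which liquid would largely erase. It follows that you should pour equal depths of ordinary semisolid overlay, inoculate vertically, and measure each band from the surface.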